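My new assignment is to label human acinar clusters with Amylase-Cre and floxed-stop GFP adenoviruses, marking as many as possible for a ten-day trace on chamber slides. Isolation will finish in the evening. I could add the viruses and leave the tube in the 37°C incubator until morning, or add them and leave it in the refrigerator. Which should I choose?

Either way, fresh tissue waits for hours before its starting state is recorded. Unless something restrains it, its own activity erases part of that state. I'm reminded of brain peptide imaging, where enzymes keep cutting peptides until the tissue freezes, and probably restart on thawing, so the intact forms read low.

What I stand to lose is Amylase promoter activity. In the incubator, the cells will head towards a duct-like state during delivery, and some will escape labelling for good. A mere pause is inadequate for the brain, but it suits me, as I need the cells working afterwards.

At 4°C they remain acinar, and adenovirus is known to transduce them anyway. So I'll use the refrigerator overnight, with each virus at a multiplicity of 100 in serum-free medium. Then I'll wash and plate at 37°C with 5% serum. Almost no GFP is made in the cold, so I'll wait five warm days before counting, expecting close to 30%, better than the incubator would give.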